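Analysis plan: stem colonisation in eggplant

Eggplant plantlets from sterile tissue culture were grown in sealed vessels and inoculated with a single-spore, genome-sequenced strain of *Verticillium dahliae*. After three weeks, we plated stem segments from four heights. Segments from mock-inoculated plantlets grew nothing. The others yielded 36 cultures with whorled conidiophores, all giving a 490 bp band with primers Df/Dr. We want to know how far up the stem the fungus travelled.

We will score each band-positive culture as recovered *V. dahliae*. The band would be only presumptive for an isolate of unknown origin, because Df/Dr can also amplify relatives such as the similar-looking *Gibellulopsis nigrescens*, and naming that isolate would require ITS sequencing. Here, one sequenced strain entered sealed vessels of sterile plants, and the mock plants yielded nothing, so no lookalike had a route in. Morphology and PCR are sufficient. We will report the proportion of plantlets colonised at each height and the highest positive segment per plantlet.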